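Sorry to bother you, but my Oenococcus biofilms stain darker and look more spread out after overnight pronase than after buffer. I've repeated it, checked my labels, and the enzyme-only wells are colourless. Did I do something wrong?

Probably not. Protease can increase the staining of an established biofilm, and your colourless enzyme-only wells rule out pronase simply staining the plastic. My best bet is that it loosens cells without detaching them, leaving a wider, more open layer that takes up more dye. That would explain both observations, though staining alone can't prove it.

These are the possibilities I'd consider, in order:

- The cells have loosened and spread. Compare wells under the microscope before and after rinsing, looking for clumps in buffer and an even layer in pronase. A shorter treatment, followed by prompt removal of the liquid, should limit any resettling.
- Digestion has increased dye binding. Suspect this if staining rises without more attached cells, and use microscopy to measure coverage instead.
- Pronase has fed them. Oenococcus makes good use of peptides, which both digestion and the enzyme preparation can supply. This is likelier if medium remains, so wash first and treat in buffer alone.
- The enzyme is barely working, or its stock changes the conditions. Pronase works best near pH 7 to 8, well above that of Oenococcus media. Check the pH in the wells, and match the buffer and any calcium or detergent in the control.

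For the next run, I'd compare buffer, active pronase and heat-inactivated pronase on washed biofilms, at two hours and overnight. Keep your current dose, heat the inactive portion at 95 °C for about 20 minutes, and confirm on milk agar that it no longer clears. Photograph the wells before dissolving the dye, and keep parallel wells for microscopy. Treat colony counts cautiously, since breaking up chains raises them without any growth.

Add a few DNase I wells with their own buffer control, since extracellular DNA may be the scaffold that keeps the cells attached. This varies between strains, but a fall in staining would support it. If nothing changes, check that the DNase works under your conditions.

If only active pronase gives the increase, proteolysis is responsible, and a peptone control will help separate feeding from a surface change. If heated enzyme does it too, suspect nutrients or additives. Should proteinase K reproduce the effect while peptone doesn't, you have a finding worth following up.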